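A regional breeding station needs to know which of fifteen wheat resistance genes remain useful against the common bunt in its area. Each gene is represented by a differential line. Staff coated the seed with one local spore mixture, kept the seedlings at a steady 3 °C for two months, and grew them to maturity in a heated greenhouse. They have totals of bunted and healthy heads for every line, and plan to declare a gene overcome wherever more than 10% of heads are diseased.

Start with a single head. It is bunted if the fungus infects the seedling, reaches the growing point, and develops in the grain. Write the chance of this as p(g, s, e), where g is the host line, s the spore mixture, and e the environment. The observed fraction of bunted heads estimates p.

The station's question is whether p(g, s, field) exceeds 0.10, but its counts estimate p(g, s, indoors). Call the indoor excess d(g). A useful gene is wrongly rejected whenever its field value is at most 0.10 and adding d(g) carries it over.

Checks cannot supply d(g), because a susceptible line has little room to rise and a strongly resistant one barely moves. Other lines may move enough to multiply the apparent failures. Since d varies by gene, no single correction removes it, and more indoor replication only estimates the wrong quantity more precisely. The field value must therefore be measured directly.

1. Hold s fixed by applying the same mixture, at 0.75 g per 100 g of seed, to every differential and to resistant and susceptible checks.
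2. Obtain the relevant e by sowing outside in autumn, into soil at 5–10 °C.
3. Limit noise with at least two randomized blocks, about 140 plants per plot, and two seasons.
4. Compute 100 × bunted heads / all heads, including heads with any bunted spikelet. Doubt passes when the susceptible check falls below 50%.
5. Declare genes overcome when they repeatedly exceed 10%, retain those that stay at or below it, and resow doubtful cases outdoors.
6. Flag genes failing only indoors and pair them with other effective genes. If a line cannot overwinter, its indoor failure stays unresolved.

These verdicts hold only for this mixture. Support for the indoor effect is limited, and cold is only its probable cause. Subtracting each line's field score from its indoor score shows its local size.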